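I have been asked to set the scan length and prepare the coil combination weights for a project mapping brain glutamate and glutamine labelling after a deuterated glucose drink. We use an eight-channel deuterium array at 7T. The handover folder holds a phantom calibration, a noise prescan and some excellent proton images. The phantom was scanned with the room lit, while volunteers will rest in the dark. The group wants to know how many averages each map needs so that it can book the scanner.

Both answers depend on the noise, so I need to settle that first. The proton images tell me nothing about interference at 46 MHz. Nor can I assume that darkness means quiet, because the wall control may leave the lighting drivers energised. Their noise would then appear in lit and dark scans alike. My reference has to be the lighting circuit isolated at its breaker.

I will ask facilities to find and label that breaker, possibly in the technical room. They must confirm that we may operate it and that oxygen monitoring, ventilation, the intercom and emergency lighting stay available.

With the phantom loaded and the RF door closed, I will record noise without transmitting, at fixed gain and bandwidth. I need three states: lit, off at the wall and off at the breaker. I will repeat them to expose drift, then examine each channel's standard deviation and spectrum, along with the channel covariance.

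For each state, R is its noise standard deviation divided by the breaker-off value. It keeps 1/R of the SNR and needs R² times the averages. If R were 1.2, a 10-minute map would need over 14 minutes. The practice rests on one installation, so I cannot assume a benefit. If there is no repeatable difference, the wall control will do.

Otherwise, I will redo the calibration and prescan with the breaker off, and derive the weights and averages from those. Phantom weights only carry over if the volunteers' noise covariance is similar.

At each visit, we will settle the volunteer, warn them about the darkness, close the door and switch off the breaker. We will confirm that we can monitor them and check a short noise scan against a similarly loaded breaker-off reference. Any excess means checking other powered equipment and the door seal. Power stays off throughout acquisition and returns before the volunteer comes out. Any lighting change means retesting.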